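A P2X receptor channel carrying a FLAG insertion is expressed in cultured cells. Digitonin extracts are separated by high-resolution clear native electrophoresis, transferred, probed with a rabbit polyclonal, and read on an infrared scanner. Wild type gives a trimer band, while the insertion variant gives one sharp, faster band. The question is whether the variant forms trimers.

For each species, signal is roughly amount transferred × antibody bound per molecule. The second factor can vary with assembly, since insertions may destroy dominant epitopes while neighboring subunits cover the rest. Even a polyclonal can therefore show monomers and miss trimers. FLAG offers another binding site, so probe duplicate blots of one extract with antiserum and anti-FLAG. A specific trimer band on either establishes some assembly. Because FLAG can also be buried, two blanks remain ambiguous. Record ATP-evoked currents against wild-type and untransfected cells, and infer impairment only when both probes show only smaller forms and currents change accordingly.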